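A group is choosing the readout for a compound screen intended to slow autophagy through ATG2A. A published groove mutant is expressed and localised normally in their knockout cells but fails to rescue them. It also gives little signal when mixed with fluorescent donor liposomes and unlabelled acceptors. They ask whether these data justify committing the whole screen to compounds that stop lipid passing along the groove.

The choice depends on which activity the mutant lost. Lipid crosses a bridge only after two membranes are joined, so, approximately:

Transfer rate = number of tethered contacts × transfer per contact.

Reducing either factor lowers the signal. Expression and localisation fix neither, since a correctly targeted protein may miss its second membrane. Reported tethering defects in ATG2A mutants are unquantified and of unknown cellular relevance, so the first factor needs measuring.

Put acceptor membranes on beads and add NBD/rhodamine donors. Titrate mutant and wild type with identical lipids, vesicle sizes and partners, including a no-protein control. Bead-associated rhodamine reports donor capture, and comparing it below saturation is the decisive test.

NBD rises with both capture and dequenching, so divide out capture:

R = (NBD signal − bleed-through) / rhodamine signal.

Then divide by R without protein. Values above one indicate dequenching beyond binding.

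Preserved capture with lost dequenching links failed rescue to transfer and supports the narrow screen. If capture is impaired or untested, transfer may still matter, but the screen should follow both activities.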